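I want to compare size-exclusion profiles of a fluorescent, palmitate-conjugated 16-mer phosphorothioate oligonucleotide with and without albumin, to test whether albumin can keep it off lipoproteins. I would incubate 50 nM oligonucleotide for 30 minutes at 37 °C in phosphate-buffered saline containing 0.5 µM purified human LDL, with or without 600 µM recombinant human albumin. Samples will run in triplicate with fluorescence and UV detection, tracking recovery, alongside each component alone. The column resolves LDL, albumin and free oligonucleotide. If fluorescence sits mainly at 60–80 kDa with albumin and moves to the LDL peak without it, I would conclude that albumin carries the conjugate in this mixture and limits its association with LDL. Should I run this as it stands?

For the conclusion to hold, fluorescence at 60–80 kDa must represent albumin-bound conjugate, LDL must be able to bind the conjugate, and the column must reasonably preserve the distribution in the tube.

The peak's identity deserves checking because a lipidated oligonucleotide can run larger than its mass suggests or self-associate. However, the column resolves free oligonucleotide from albumin, and the oligonucleotide-only run would reveal aggregates. Albumin at about 40 mg/mL could contribute its own fluorescence or a broad peak, but the albumin-only run measures both. Adsorption or quenching large enough to hide a major LDL-bound pool should appear as poor fluorescence recovery.

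The least certain requirement is that separation preserves binding. Complexes are diluted on the column, and conjugate shed by LDL could be collected by the albumin travelling behind it. The albumin-free arm addresses this, since fluorescence eluting with LDL would show that the complex survives the run. Albumin might actively strip conjugate from LDL while the two still overlap, but they have already spent 30 minutes together at 37 °C, and such transfer is the competition being tested. Dissociation from albumin would produce trailing or free oligonucleotide, which would weaken the predicted result.

The recombinant albumin might carry fatty acids or stabilisers such as octanoate, so it need not behave exactly like plasma albumin. Those ligands would be expected to compete with palmitate, making them a possible explanation for a negative result but an unlikely source of a false positive. Binding could also involve the phosphorothioate backbone or the dye. That would matter if the claim were that palmitate causes the association, but the claim concerns the conjugate as a whole.

Finally, the 1,200-fold molar excess of albumin over LDL favours albumin, but it is roughly the ratio in plasma and is appropriate to the question. LDL particles still outnumber the oligonucleotide tenfold, so saturation would not explain a shift away from them. Other lipoproteins are absent, and the conclusion is properly confined to LDL in this mixture.

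None of these concerns calls for another control. Run the experiment as it stands. The predicted profiles, with good recovery, would support the conclusion that albumin carries the conjugate and limits its association with LDL under these conditions.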